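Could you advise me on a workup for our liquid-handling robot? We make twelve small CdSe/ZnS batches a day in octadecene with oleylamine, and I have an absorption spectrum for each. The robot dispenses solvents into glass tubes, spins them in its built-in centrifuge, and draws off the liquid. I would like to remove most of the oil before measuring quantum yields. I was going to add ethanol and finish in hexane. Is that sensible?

Go ahead with ethanol precipitation, then spin and redisperse in hexane. Starting with ethanol causes trouble when dots must cling to a bed of hydrophobic beads while liquid flows past. There they need an oil film to hold them, so one loads with methanol to keep the oil as a separate phase. Your robot has a centrifuge, which collects agglomerates whether or not they adhere to anything. Carrying oil away in the supernatant is exactly what you want.

Use one tube to set the dose, adding ethanol with mixing until the cloudiness persists. Spin it and inspect it under UV light. You should see a bright pellet beneath a nearly dark liquid. If the liquid still glows strongly, add more ethanol and spin again. If an oily layer separates, a little toluene will help the liquids mix.

Program those volumes, remove the supernatants, and take up the pellets in hexane. Repeat only as needed, and treat all twelve batches alike, because extra washes can strip ligands and lower quantum yield.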